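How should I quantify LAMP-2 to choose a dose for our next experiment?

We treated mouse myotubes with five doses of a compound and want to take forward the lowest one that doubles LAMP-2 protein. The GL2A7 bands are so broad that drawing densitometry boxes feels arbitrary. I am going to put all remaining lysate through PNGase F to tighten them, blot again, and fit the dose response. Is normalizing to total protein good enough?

The detail that matters is your clone, GL2A7, whose signal is likely to disappear after PNGase F. You could use up every sample and have no bands to fit, whatever the normalization.

To quantify sharpened bands, switch to an antibody shown to detect deglycosylated mouse LAMP-2. Tail antibodies are candidates, but an isoform-specific one won't measure total LAMP-2.

Try a single spare aliquot first, since the evidence is slim and not every lab sees the loss. Process half with enzyme and half identically without it. Probe with both antibodies, and check digestion using LIMP-2 with E2Z5F. If only the new antibody finds the 40-50 kDa product, the GL2A7 blank reflects binding and says nothing about abundance.

Then measure bands within the linear range, divide by total protein, and express each dose relative to vehicle to find the lowest that reaches twofold. Alternatively, skip digestion and integrate the entire smear with consistent boundaries. GL2A7 remains useful for that, and your dose decision doesn't require a sharp band.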